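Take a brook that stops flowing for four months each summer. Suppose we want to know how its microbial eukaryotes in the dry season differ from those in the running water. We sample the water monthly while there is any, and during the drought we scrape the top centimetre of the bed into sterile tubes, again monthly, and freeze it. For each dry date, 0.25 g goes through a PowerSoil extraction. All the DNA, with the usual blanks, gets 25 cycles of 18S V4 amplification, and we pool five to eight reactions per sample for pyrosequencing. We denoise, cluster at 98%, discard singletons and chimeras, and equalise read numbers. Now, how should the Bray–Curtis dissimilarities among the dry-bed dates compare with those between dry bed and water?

We should expect the dry-bed dates to resemble one another more than they resemble the water, giving lower Bray–Curtis values within the dry season than between bed and water. Drying removes many active swimmers and favours fungi, soil-type protists and resting stages, and much of that assemblage, along with its residual DNA, should persist from month to month. Flowing water carries a different mixture that is continually replaced from upstream.

We might wonder whether 0.25 g can represent a patchy bed. That amount typically holds thousands of microbial eukaryotes or more, so the common taxa, which dominate Bray–Curtis, should recur between portions. Patchiness will add some distance between dry dates, but to erase the pattern it would have to make neighbouring scrapes as different as sediment and running water, which is unlikely. Pooling the reactions and equalising reads also limits processing noise. We therefore expect the dry-bed samples to form their own group, with some scatter, apart from the water samples.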